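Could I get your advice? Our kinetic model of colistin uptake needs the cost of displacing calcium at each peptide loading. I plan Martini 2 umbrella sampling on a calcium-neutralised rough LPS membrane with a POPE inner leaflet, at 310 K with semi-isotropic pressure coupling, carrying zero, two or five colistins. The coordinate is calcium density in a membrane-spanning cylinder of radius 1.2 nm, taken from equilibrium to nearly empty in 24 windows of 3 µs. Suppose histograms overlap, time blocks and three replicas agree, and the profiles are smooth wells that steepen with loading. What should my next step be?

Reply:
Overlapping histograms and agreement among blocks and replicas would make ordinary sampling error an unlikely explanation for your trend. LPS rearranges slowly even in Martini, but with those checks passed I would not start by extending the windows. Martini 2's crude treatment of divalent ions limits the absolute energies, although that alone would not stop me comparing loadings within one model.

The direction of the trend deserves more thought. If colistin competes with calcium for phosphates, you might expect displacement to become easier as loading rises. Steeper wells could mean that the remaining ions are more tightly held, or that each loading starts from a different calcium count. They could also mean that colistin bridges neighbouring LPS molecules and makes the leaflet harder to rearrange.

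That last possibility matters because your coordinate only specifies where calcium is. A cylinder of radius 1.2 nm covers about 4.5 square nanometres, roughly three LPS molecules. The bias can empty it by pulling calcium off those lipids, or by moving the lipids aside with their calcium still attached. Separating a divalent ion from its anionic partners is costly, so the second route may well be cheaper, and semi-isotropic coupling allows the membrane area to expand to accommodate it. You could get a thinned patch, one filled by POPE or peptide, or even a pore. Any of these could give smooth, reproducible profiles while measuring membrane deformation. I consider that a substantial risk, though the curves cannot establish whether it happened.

A leaflet that is harder to rearrange raises a further question, which is whether the depleted patch is still moving at all. Comparing loadings assumes that equal calcium densities represent comparable states. An arrested patch would keep its shape and agree from block to block, and three replicas could agree by all arresting.

That shows only that mobility is untested. What actually happens is an observation from computational experiments and could not be worked out from your setup. Martini 2 LPS headgroups, with their ions and water, tend to freeze as calcium is withdrawn, and need less depletion to do so when more colistin is present. The evidence is narrow, but your steepening could reflect earlier freezing while the true effect runs the other way.

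Next, therefore, make equal-duration, time-averaged density maps of calcium, LPS core and headgroup water for every window, which will also show any lipid loss. Plot phosphate root mean square fluctuation against calcium density, with the unbiased, peptide-free membrane as baseline. Treat windows where maps sharpen and fluctuations drop as frozen, and compare costs only over a range where every loading stays mobile.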